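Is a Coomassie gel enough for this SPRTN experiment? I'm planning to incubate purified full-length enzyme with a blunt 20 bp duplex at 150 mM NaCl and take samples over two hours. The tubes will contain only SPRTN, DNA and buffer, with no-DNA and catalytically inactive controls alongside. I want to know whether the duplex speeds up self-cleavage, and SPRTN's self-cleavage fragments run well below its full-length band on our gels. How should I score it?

The bands in this assay arise when SPRTN molecules cut SPRTN. As the reaction proceeds, protein leaves the full-length band and appears in shorter fragments, and Coomassie stains both. So yes, your gel is enough.

The readout needs more thought when the question is whether a DNA activates cleavage of histone H1. Short blunt duplexes make SPRTN release a peptide of roughly 2 kDa from H1's labelled C-terminus, and the large remainder might pass for intact histone. That is when you would look for the peptide with a dye at the tip. Your tubes contain no H1, and the products you care about separate clearly from their parent band.

Load equal amounts from each time point, stain, and measure the full-length SPRTN band. Divide each value by the time-zero value for that reaction, then plot the fraction remaining against time. If the band declines and fragments accumulate faster with the duplex than without it, while the inactive enzyme stays whole, report that the duplex stimulates SPRTN self-cleavage.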